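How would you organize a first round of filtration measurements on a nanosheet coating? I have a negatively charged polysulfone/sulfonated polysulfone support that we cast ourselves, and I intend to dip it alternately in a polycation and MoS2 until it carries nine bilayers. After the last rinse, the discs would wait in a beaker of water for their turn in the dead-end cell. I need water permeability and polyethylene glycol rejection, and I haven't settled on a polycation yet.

Layer-by-layer MoS2 coatings on this support can partly peel off in water if they have never been dried, so your readings could come from a disc that left some of its film in the beaker. Opposite charges are not enough to rely on.

Choose reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride), known as PrGO. It swells less than the free polymer and gives a lower molecular weight cutoff. Coatings made with either are liable to peel, so the important change comes after the last rinse: dry the discs at 60 °C for 10 minutes. This largely prevents visible peeling and costs about a fifth of the undried permeability with PrGO. Stop before the support is fully dehydrated, as a precaution against pore collapse.

Then immerse the discs and look for floating film. Precompress at 60 psi, and measure permeability at 40 psi along with rejection of 3350 Da polyethylene glycol at 300 mg/L. Bare support also loses permeability on drying, so put your uncoated controls in the oven with the coated discs, before anything goes into that beaker.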